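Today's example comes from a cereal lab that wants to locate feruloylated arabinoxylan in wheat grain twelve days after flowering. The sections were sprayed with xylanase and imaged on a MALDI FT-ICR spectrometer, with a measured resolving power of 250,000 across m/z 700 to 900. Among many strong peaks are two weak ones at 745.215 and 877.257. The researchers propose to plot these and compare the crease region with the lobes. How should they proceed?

Extract each target at its exact mass with a narrow window, say 0.002 Da on either side, and plot it just as they propose.

Why is that safe? Young wheat arabinoxylan is rich in acetyl groups, and acetylated fragments at 743 and 875 have M+2 isotopes only about 0.01 Da above our targets. On an ordinary TOF, those isotopes swamp the ferulate signal, and you have to clear them by adding acetylxylan esterase to the digest. But separation takes a resolving power of around 70,000, and this lab has 250,000. Divide 745 by 250,000 and you get a peak width of about 0.003 Da. The feruloylated ions stand on their own, and xylanase is sufficient.

So the bench work for any further sections stays as usual. You desalt GH11 xylanase into water, make it about 5 U/mL, and spray it finely at 0.3 µL/mm². You give it three hours at 40 °C in water-saturated air. Next you lay down an equal dose of an internal standard, such as xyloglucan heptasaccharide, on each section, and finish with DHB and dimethylaniline in equal molar amounts.

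At the computer, check the calibration and assign the sodium adducts. Start from 41.000, then add 132.042 per pentose, 42.011 per acetyl and 176.047 per feruloyl. Four pentoses and one feruloyl give 745.215, and another pentose takes you to 877.257. Draw those two images, scaled to the standard where you have applied it.

Finally, outline the crease and the lobes. In each, divide the feruloylated signal by the nonferuloylated signal, remembering that acetylated fragments without ferulate belong in the denominator. Repeat this over several grains. The two classes ionize differently, so the number is a relative index, and that is enough to compare the two regions.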